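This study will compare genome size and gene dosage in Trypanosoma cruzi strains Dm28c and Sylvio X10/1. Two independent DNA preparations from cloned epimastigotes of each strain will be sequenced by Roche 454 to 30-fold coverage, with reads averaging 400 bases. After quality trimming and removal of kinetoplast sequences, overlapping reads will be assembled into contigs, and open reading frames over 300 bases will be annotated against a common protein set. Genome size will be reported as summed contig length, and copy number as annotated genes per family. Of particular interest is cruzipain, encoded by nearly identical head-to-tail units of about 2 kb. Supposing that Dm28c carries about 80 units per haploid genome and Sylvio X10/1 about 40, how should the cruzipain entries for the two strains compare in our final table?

Consider a fragment of DNA from the middle of a cruzipain array. In the epimastigote it occupies one of about 80 or 40 positions, spanning roughly 160 kb in Dm28c or 80 kb in Sylvio X10/1. It survives extraction, shearing and sequencing much like any other fragment, so dosage is still represented in the reads. At equal genome coverage, Dm28c should yield about twice as many cruzipain reads.

Shearing, however, removes the evidence of where that fragment sat. A 400-base read covers only a fifth of one unit and overlaps reads from almost every other unit equally well. The assembler therefore stacks them into one or a few consensus copies, usually breaking the contig at the array. To keep the units separate, distinguishing variants would have to occur within most read overlaps and be recognizable above sequencing error. Nearly identical units will not provide that. Divergent copies and array ends may assemble separately, but their number need not track array length. Annotation then counts these few surviving sequences, and both DNA preparations will reproduce the same collapse.

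The final table will most likely show a similar, small number of cruzipain genes for both strains, roughly one to a handful, some of them partial. It will not show 80 versus 40, and any small difference will mainly reflect assembly. Summed contig length will likewise underestimate genome size and conceal differences due to repeats. Dosage should instead be estimated by mapping all reads to one cruzipain unit and dividing its depth by that of single-copy genes. If those lie at 30-fold, cruzipain should reach roughly 2,400-fold in Dm28c and 1,200-fold in Sylvio X10/1, which digital PCR could confirm. Genome size is better estimated as total nuclear bases sequenced divided by single-copy depth.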